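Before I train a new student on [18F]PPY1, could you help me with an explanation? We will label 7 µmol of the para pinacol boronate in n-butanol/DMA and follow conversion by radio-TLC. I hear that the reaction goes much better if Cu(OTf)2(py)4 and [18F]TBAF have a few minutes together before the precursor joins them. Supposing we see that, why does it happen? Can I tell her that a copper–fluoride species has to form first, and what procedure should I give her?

You can offer that as a possibility, but it has not been demonstrated. A copper–fluoride complex might form during the wait and make transmetalation, the transfer of the aryl group from boron to copper, easier. Alternatively, the additional stirring might just bring more of the dried fluoride into solution. A larger product peak on her plate would not tell those explanations apart.

What happens is something you can teach without qualification. With your precursor and solvents, a 5-minute head start for copper and fluoride gives about twice the conversion at 7 µmol. If she skipped it and compensated with 12 µmol, she would use more material and get lower conversion. Once the head start is included, there is very little to choose between those loadings.

Give her these instructions.

1. Make up the boronate, 3 mg or about 7 µmol, in 300 µL of DMA.
2. Make up one equivalent of Cu(OTf)2(py)4, 4.9 mg, in its own 100 µL of DMA.
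3. Take the fluoride to dryness with 0.75 µmol of tetrabutylammonium bicarbonate, then add 200 µL of n-butanol to dissolve it.
4. Transfer the copper solution to the fluoride and stir for a full 5 minutes at room temperature, leaving the boronate in the rack.
5. Transfer the boronate solution and heat at 110 °C, with stirring, for 10 minutes.
6. Let the vial cool, quench with 1 mL of water, and spot the plate.

She should expect roughly 80% conversion and, after purification, a decay-corrected yield close to 50%. Another 5 minutes of heating is of little use. The 1:2 ratio of n-butanol to DMA does matter, as dropping to 1:9 sacrifices around a third of the conversion.

Present both explanations as candidates, and have her time step 4 in every synthesis.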